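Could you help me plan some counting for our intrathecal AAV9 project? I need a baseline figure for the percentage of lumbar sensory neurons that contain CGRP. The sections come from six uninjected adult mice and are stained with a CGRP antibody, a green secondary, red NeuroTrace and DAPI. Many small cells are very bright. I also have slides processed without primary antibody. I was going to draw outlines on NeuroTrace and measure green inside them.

Your plan suits these slides. The time to distrust NeuroTrace outlines is after strong viral reporter expression, as with high-dose intrathecal AAV9-GFP. Some of the brightest neurons can then lack Nissl staining, and satellite cell nodules can replace others, so one also searches the reporter channel and grades the lesions. Your six mice were never injected, and the green signal comes from antibodies applied to an endogenous peptide after fixation. That source of bias is absent, so use the ordinary procedure.

1. Code the slides and choose sections far enough apart to avoid counting a neuron twice.
2. Turn off the green channel and outline all NeuroTrace-stained neurons that show a nucleus.
3. Choose one intensity cutoff, guided by the slides without primary antibody and the background in clearly negative neurons, and apply it to images taken with identical settings.
4. For each mouse, divide the positive neurons by all outlined neurons and multiply by 100.

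Report the mean and spread across the six animals as your baseline percentage of CGRP-positive neuronal profiles.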